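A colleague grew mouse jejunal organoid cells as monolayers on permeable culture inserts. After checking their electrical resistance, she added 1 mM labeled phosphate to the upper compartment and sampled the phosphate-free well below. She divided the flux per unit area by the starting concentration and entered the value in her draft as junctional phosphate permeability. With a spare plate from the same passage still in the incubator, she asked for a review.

The natural first check is to stain for NaPi-IIb and accept the number if expression is weak, especially as 1 mM is far above its Km. That cannot settle the matter. Saturation limits what a carrier delivers, but diffusion across a tight monolayer may deliver even less. For now, her number is an apparent total permeability.

She should use the spare plate to measure both directions. Half the inserts receive labeled phosphate above, giving Jab, and half receive the same concentration C below, giving Jba. Receivers start phosphate-free, fluid levels should match, and calculations must account for the unequal compartment volumes. Inserts are normally unclamped, so she must also verify that the voltage is negligible or clamp it to zero. Only then should passive fluxes be equal.

If absorption is greater, Jab − Jba estimates active flux and P ≈ Jba/C estimates passive permeability. Her draft value would be too high by Jab/Jba, a factor above two if carriers dominate. Even the corrected value runs high if the cells secrete phosphate or the rim leaks.

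She can then study the routes separately, starting near 0.1 mM for active and 70 mM for passive transport, with pH 6 Ringer to limit precipitation. These choices have only narrow support from native tissue, so she should adapt them using Jab = Vmax·C/(Km + C) + P·C. The saturated directional difference approximates Vmax, and concentrations above about 9·Vmax/P keep the active share under 10%. A confidence interval on Jab/Jba should confirm symmetry there.

Dilution potentials provide a cross-check. She should apply low-NaCl and then high-phosphate solution to each face in turn, correct for liquid junction potentials, and combine Goldman–Hodgkin–Katz ratios with resistance to get absolute permeabilities. Native mouse ileum, which should outperform jejunum at 0.1 mM, supplies an active control.

Assigning any asymmetry to NaPi-IIb would require inhibition or knockout. The 70 mM condition, with its possible osmotic and electrical effects, cannot establish the passive share in vivo.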